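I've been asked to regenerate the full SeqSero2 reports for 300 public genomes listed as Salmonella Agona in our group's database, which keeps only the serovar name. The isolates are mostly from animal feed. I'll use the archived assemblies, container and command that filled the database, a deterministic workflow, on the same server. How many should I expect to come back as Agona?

I'm comparing a stored call with a fresh one, and sharing a program's name doesn't guarantee agreement. With NCBI's precomputed serovars, a local run can move about 5% of a set, largely into one other serovar, and it takes antigen-gene trees and genome clustering to decide between them.

Nobody has pinned down why, but something has to differ between two runs for their answers to differ. What differs in mine? The assemblies are the same files, the container fixes the program and its antigen database, and the command fixes the settings. Nothing in the workflow is random.

I expect all 300 to come back as Agona. I'll run the job and file the reports.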